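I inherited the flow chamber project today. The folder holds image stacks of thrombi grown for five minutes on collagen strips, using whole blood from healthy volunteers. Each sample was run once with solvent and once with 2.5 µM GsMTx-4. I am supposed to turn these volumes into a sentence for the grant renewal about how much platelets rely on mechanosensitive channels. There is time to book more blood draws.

These volumes arise from several calcium pathways working together as platelets pile onto collagen. One runs through P2X1, which opens to released ATP and stays functional in blood thanks to ectonucleotidases. Our GsMTx-4 dose takes about 40% off its calcium response, so the existing pairs could make me credit mechanosensitive channels with too much.

I need P2X1 silent on both sides of the comparison. I will split fresh samples four ways with equal solvent: vehicle, 2.5 µM GsMTx-4, 1 µM NF449 to block P2X1, and the combination. My main number per volunteer will be 100 × (1 − combination/NF449 alone). Beside it I will put 100 × (NF449 alone − combination)/vehicle, the loss relative to untreated blood.

Beforehand, I must see NF449 abolish the Fura-2 response to 10 µM α,β-methylene ATP in washed platelets with external calcium and 0.32 U/mL apyrase.

Could I just subtract a correction from the old data? No, because the pathways can overlap. I will book the draws, and the renewal will say "P2X1-independent, GsMTx-4-sensitive component".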